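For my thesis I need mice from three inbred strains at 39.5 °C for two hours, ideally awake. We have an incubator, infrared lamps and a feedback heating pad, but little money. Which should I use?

Use the incubator, since it warms several awake mice evenly. Lamps create hot spots, and feedback pads really need anaesthesia, which alters thermoregulation.

Assuming you mean 39.5 °C core temperature, pilot two or three mice per strain, because the air temperature needed can differ by about 5 °C, and a setting that suits C57BL/6 can overheat another strain. Start with ventilated air at about 33 °C, raising it by 0.5 to 1 °C only after body temperature levels off below target. Use prewarmed cages with water, allow 30 to 60 minutes to reach target at each strain's final setting, then start your two hours.

Check with a rectal thermocouple (your pad's probe may do) every five minutes until stable in the pilot, otherwise every 15 to 20, and watch continuously. Agree stopping rules in your animal protocol, such as 40.5 °C or any unsteadiness.

Handle room-temperature shams identically at the same time of day, since probing itself raises temperature.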